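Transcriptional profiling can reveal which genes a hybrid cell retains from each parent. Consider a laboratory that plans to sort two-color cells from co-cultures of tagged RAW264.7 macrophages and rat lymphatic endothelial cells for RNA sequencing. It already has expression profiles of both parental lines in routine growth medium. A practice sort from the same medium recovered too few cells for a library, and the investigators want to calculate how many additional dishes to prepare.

Yield should be corrected before the culture is scaled up. Serum keeps hybrids so rare that doublets and engulfment may account for much of the sorted material. Restrict serum to overnight attachment, wash three times in calcium- and magnesium-free DPBS, and substitute serum-free, low-glucose DMEM containing 1% BSA for five days. The double-positive fraction can rise tenfold or more. Verify by microscopy that sorted cells are multinucleated and uniformly dual-labeled, then divide the required cell number by the viable yield per dish. Profile identically starved parents as well, since starvation itself alters gene expression.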